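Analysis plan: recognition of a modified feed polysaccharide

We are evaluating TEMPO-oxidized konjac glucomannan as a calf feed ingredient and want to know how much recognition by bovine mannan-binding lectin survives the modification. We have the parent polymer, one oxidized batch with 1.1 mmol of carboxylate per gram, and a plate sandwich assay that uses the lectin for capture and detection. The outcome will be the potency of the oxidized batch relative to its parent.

Potency will be estimated across a calcium series. With human mannan-binding lectin, the customary 5 mM can exaggerate a carboxylated mannan's disadvantage even when calcium vastly outnumbers carboxylates, and 30 mM or more can restore part of the signal. Evidence is limited to that pairing, so we will test ours directly and apply no correction factor.

Both polymers will be diluted twofold into their unsaturated ranges in Tris-buffered saline containing 5, 30 or 100 mM CaCl₂, held constant through capture, washing and detection. Each level will have blanks and an excess-EDTA control.

We will calculate R, the oxidized concentration divided by the parent concentration giving equal blank-corrected signal. Falling R with a stationary parent curve will indicate a buffer-dependent deficit. The primary estimate will use the lowest calcium level where R plateaus, with levels added if needed, and all values will be reported.

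To assess charge screening, we will compare 30 mM calcium with 5 mM calcium plus 75 mM extra NaCl. Physiological claims will require measurements near 1.2 mM free calcium.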